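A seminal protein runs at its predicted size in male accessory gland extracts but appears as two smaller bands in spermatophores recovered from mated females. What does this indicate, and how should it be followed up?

The protein is most likely being cleaved during or after transfer, as happens to many seminal proteins when they meet proteases from other parts of the male tract or from the female. If the two bands add up to roughly the original size, suspect a single cut. Cleavage alone doesn't show activation, since it could also be the start of digestion.

First exclude breakdown during preparation. Freeze spermatophores immediately and extract with protease inhibitors or straight into hot SDS buffer. Process some alongside with labeled or tagged full-length protein added, if you have it, which should stay intact. Include virgin female tracts to check for cross-reacting bands.

Next, find out when and where it happens. Blot the male ejaculatory duct, spermatophores from interrupted matings, and samples taken at separation and about 1, 3 and 24 hours later. In beet armyworm, a male separated five minutes into mating finishes his spermatophore outside the female, so the same bands in that sample point to a male protease. In other moths, first check whether males do this. Then incubate accessory gland extract alone, with male duct extract and with virgin female tract extract. Whichever mixture reproduces the bands points to the protease source, and adding AEBSF, EDTA or E-64 separately will suggest its class.

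Finally, cut out both bands for LC-MS to confirm their identity and look for semi-tryptic peptides marking the cut. N-terminal sequencing is the fallback. To test function, knock down the protease or mutate the site, then measure egg laying, sperm storage and remating.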